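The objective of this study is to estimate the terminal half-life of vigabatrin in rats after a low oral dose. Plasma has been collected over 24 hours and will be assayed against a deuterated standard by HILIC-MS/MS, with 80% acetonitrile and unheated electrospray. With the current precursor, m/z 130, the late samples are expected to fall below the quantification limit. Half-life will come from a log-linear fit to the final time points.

Dropping late samples could distort the terminal slope, so we will first check whether the acetonitrile adduct, m/z 171, holds the missing sensitivity. High nebulizer and LC flows can divert almost everything there despite a healthy total signal. We will vary both flows during on-column scans. If 171 predominates despite maximum drying, we will quantify its skeletal fragments against the deuterated adduct, potentially reaching severalfold lower concentrations. That benefit is unproven for vigabatrin, so plasma controls at late-sample levels must pass first. We will then calculate half-life as ln(2) divided by the terminal rate constant.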